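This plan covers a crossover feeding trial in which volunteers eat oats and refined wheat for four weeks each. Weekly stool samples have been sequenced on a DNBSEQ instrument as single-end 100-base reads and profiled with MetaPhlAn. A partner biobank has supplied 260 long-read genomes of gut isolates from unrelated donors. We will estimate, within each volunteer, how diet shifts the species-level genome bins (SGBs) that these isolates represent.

Isolate labels will be settled before any diet model is fitted. Whatever the sequencer, MetaPhlAn reports organisms by their markers, and an entire bin can appear under an SGB other than its nearest whole-genome neighbour. Using similarity alone could attach the wrong time course to all its isolates.

Provisional labels will come from FastANI against centroids of the trial's database release, accepting best hits above 94% identity and 30% aligned fraction.

Because the collection is small, all 260 assemblies will be tested, regardless of match strength. From each we will simulate single-end 100-base reads at tenfold coverage, matching the stool read length. These will be profiled with the trial's exact version, database and settings. Genomes giving several substantial hits will be reviewed for contamination or ambiguous markers.

Concordant labels will stand. Bins that uniformly return another SGB will take that label, and mixed bins will be resolved genome by genome. FastANI failures will take their profiler label, or be excluded if they have none.

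We will archive both labels and the decision, join on the full printed identifier, and then estimate the within-person diet effects.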